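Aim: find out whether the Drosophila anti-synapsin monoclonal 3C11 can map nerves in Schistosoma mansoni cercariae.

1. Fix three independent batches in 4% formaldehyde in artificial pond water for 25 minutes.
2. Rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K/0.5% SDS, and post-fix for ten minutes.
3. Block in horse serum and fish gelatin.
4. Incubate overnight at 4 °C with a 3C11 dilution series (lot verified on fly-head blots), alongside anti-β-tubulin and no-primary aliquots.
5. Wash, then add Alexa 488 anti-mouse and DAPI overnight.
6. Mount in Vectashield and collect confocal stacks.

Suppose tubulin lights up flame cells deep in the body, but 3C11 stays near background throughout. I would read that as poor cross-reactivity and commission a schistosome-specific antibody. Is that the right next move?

A blank stain can mean that the antibody never reached its target, that it cannot recognize the target, or that the target did not survive preparation. Poor access is plausible in a cercaria, with its glycocalyx and tegument, but tubulin staining in deep flame cells largely answers that concern. Provided the tubulin antibody is also from mouse, it validates the secondary and imaging too. The fly-head blots make a dead lot unlikely, and the dilution series guards against a poorly chosen concentration.

Survival of the target is less secure. Proteinase K permeabilization comes largely from whole-mount hybridization, where the target is a nucleic acid that the enzyme cannot digest. It transfers to immunostaining only when the epitope outlasts the surrounding barriers. Synapsin is a peripheral vesicle protein with long disordered regions, making it an easy substrate, and a monoclonal depends on one short stretch remaining intact and anchored. Here the animal is only tens of micrometres thick, fixation is brief, and SDS both exposes proteins to digestion and dissolves vesicle membranes. Even five minutes at a low enzyme concentration could remove the epitope throughout, and post-fixation cannot restore it.

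The tubulin control does not share that vulnerability. Flame cells contain dense bundles of stable ciliary microtubules, which can lose considerable material and still shine. Nor does the blot help, because its synapsin never underwent this treatment. True sequence divergence remains possible, but 3C11 recognizes a conserved motif across distant invertebrates, including free-living flatworms, so it should not be the default explanation. A custom antibody might fail on the same digested specimens.

There is a substantial risk of mistaking epitope loss for poor cross-reactivity, so commissioning now would very probably be premature, although digestion is not certain to be the cause. First repeat the staining on split batches with the Proteinase K/SDS step omitted, using Triton alone and retaining tubulin to confirm access. A new antibody becomes reasonable if nerves remain dark in those demonstrably permeable, undigested cercariae.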